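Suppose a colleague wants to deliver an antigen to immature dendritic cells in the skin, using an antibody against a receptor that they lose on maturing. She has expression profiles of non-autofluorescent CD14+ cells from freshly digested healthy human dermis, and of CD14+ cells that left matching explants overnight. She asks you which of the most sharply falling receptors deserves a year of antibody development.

Pick from that list and she may spend her year targeting macrophages. Her digest held CD1c− macrophages alongside CD1c+ dendritic cells, but essentially only the latter crawl out. A macrophage receptor therefore plummets without any cell turning it down.

Tell her to sort CD14+CD1c+ cells from both preparations, dim positives included, and rank the receptors again. She should keep the fresh CD1c− fraction to see which candidates belong to macrophages. Not every lab finds this division, so have her digest the leftover explants and check who stayed behind.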